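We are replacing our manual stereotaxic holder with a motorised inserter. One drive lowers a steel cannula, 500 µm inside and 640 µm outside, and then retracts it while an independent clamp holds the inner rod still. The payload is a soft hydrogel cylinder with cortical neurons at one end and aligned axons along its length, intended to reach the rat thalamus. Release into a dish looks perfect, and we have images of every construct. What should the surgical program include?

Program a pause at full depth for tearing open a protective sleeve. Releasing into a dish skips the descent, when tissue can push into an open cannula and squash the neurons and axons toward the rod. This can happen in a bore of only 420 µm, and precise motors leave the opening just as exposed. A construct positioned level with the mouth is simply squeezed between brain and rod.

**At the bench.** Find thin polymer tubing, such as polyurethane, that barely slips over your 640 µm shaft. Make it long enough to grasp above the skull, about 20 mm for a 12 mm descent, with free shaft above it. Fuse one end in an electric bag sealer, shorten the fused part to 0.5 mm, and slit that part three times along the tubing's axis. The slits let air escape during fitting and give the seal somewhere to split. Run sleeves into a gel phantom at your programmed speed, altering seal and slits until they stay shut going in but yield to a light tug.

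**In surgery.** Load the construct so its deep end leads, add a sterile sleeve, and open the dura. Drive to the target and hold the cannula rigid. During the pause, lift the sleeve with forceps so the cannula pierces it. Only then retract cannula and sleeve, with the rod clamped stationary.

**Before routine use.** The evidence is only qualitative and comes from a smaller needle, so check a few brains collected straight after surgery. Keep each trajectory within a slab about 2 mm thick, because thin sectioning can drag out the core. Allow about a week for each antibody step, then clear and take confocal or multiphoton stacks. Look inside the shell for the separate cell body zone and end-to-end axons seen in your earlier images.

Expect a track roughly 150 µm wider, depending on the tubing, and assess long-term survival separately.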